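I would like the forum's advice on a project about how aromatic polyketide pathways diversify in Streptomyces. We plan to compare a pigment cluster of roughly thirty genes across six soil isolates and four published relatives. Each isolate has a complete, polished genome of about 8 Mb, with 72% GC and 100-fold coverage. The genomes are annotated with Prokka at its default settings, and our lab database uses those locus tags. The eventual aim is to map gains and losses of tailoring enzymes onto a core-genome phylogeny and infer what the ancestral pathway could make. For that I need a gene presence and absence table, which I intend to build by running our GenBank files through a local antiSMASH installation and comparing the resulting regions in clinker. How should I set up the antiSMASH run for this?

We can probably keep the run ordinary, but let's consider how a gene that is really present could become a zero in our table, since that would look like an evolutionary loss.

Complete, polished genomes at 100-fold coverage make contig breaks and sequencing frameshifts unlikely in our six isolates, although we don't have that assurance for the four relatives.

Next comes annotation. Prokka uses Prodigal, which generally copes well with 72% GC. However, default Prokka discards coding sequences that overlap predicted RNA genes, so a spurious tRNA call could remove a real enzyme. The published genomes may also have been annotated differently. Given an annotated record, antiSMASH uses the existing genes, and selecting Prodigal as its gene finder won't fill individual gaps. Starting again from FASTA would give fresh calls, but would lose our locus tags.

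Then antiSMASH cuts out a region by extending a set distance around the core biosynthetic genes. That window will probably contain a thirty-gene type II polyketide cluster, but it isn't a biological boundary, and a relocated tailoring gene could fall outside it. Looser detection wouldn't reliably help, since these core enzymes are already easy to recognise. Finally, clinker compares only the annotated proteins we give it, so an uncalled gene, an excluded gene and a deleted gene all look alike. Its similarity links can also join paralogues with different functions.

I'd run all ten GenBank files through one antiSMASH version with --taxon bacteria, --genefinding-tool none and the default relaxed strictness, adding --cb-knownclusters to help identify the pigment region, and pass those regions to clinker.

Before scoring any absence, we should search the whole genome's DNA with tblastn, which bypasses both annotation and region boundaries. Where several related enzymes match, we should settle orthology from gene order and a gene tree. I'm fairly confident we'll recover the clusters intact, with only a few cells needing correction.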